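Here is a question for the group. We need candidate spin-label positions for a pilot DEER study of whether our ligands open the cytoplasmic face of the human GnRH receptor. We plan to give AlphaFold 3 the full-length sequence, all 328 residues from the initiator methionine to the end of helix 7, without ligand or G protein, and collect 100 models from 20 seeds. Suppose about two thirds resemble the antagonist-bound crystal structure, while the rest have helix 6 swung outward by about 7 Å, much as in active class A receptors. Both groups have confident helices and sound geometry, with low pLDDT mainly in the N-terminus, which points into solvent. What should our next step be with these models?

The models fall into two groups that differ by about 7 Å at helix 6, which is the movement we want DEER to detect. For choosing label sites, they only need to give a plausible direction of motion and identify outward-facing residues. The two-to-one split reflects the predictor's sampling and cannot be read as a population in the membrane.

An open model without ligand or G protein could arise if part of the chain were standing in for a partner. However, the N-terminus points into solvent, and this receptor naturally lacks a C-terminal tail that could enter the cytoplasmic cavity. The poorly predicted residues are also across the membrane from our sites, so trimming and rerunning would gain little. The opening may be borrowed from other class A receptors, but that is a reasonable hypothesis for a pilot to test.

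The practical issue is whether the movement survives label flexibility. A nitroxide sits roughly 7 Å from the backbone and spreads over several ångströms. A pair aligned with the motion could retain a shift of 5 to 7 Å, whereas one at sixty degrees would retain only about half and could be confused with a rotamer change. At separations of 25 to 45 Å, a few microseconds of dipolar evolution should resolve the larger shift. Differences of an ångström or so among models within a group would hardly change the ranking.

Our next step should be to simulate label rotamers on both groups and choose two or three pairs linking the cytoplasmic end of helix 6 to comparatively stationary sites on helices 2 or 4, favouring the least overlap between predicted distributions. Before collecting ligand comparisons, we should confirm that the background construct shows little labelling of native cysteines and that the labelled mutants retain ligand binding. I am fairly confident that these models are adequate for choosing sites, while whether our ligands produce the opening remains for DEER to establish.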